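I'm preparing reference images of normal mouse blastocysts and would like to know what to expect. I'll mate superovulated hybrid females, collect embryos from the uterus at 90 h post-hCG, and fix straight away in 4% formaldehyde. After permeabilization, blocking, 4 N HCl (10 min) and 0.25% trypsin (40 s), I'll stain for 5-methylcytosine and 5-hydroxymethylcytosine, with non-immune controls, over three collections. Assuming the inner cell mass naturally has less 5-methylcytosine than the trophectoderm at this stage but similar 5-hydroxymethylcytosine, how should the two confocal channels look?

Antibodies against 5-methylcytosine and 5-hydroxymethylcytosine recognize bases that are largely hidden in double-stranded, protein-covered DNA. Formaldehyde preserves the embryo's structure, permeabilization admits the antibodies, hydrochloric acid denatures the DNA, and brief trypsin digestion removes protein that still masks it. Nuclear brightness then gives a relative measure of each modification. You can compare cells within one channel, but brightness between channels also depends on the antibodies and fluorophores.

At 90 hours after hCG, expect mostly early to expanding blastocysts, possibly with a few late morulae. Each blastocyst will have a shell of trophectoderm around the cavity and a compact inner cell mass at one pole. Fertilization and culture in vitro can alter methylation, but your embryos develop in the mother and are fixed immediately, so there is no culture period to shift the pattern.

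**In the 5-methylcytosine channel, the trophectoderm nuclei should form a brighter outer ring, with a dimmer but still positive cluster of inner cell mass nuclei.** Within nuclei, the signal will often include bright foci of pericentromeric heterochromatin over a more diffuse background. The strength of the contrast between lineages will depend on the size of the natural difference and will vary somewhat among embryos.

**In the 5-hydroxymethylcytosine channel, nuclei of both lineages should be about equally bright**, usually with a more diffuse or finely granular texture. The non-immune controls should show little or no nuclear signal, and the cavity should be dark.

For the reference set, take sections through both the inner cell mass and the cavity, compare nuclei at similar depths, and keep the same unsaturated settings across all three collections. With 5-methylcytosine displayed in red and 5-hydroxymethylcytosine in green, the merged image should show a yellower or more orange trophectoderm surrounding a greener inner cell mass.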